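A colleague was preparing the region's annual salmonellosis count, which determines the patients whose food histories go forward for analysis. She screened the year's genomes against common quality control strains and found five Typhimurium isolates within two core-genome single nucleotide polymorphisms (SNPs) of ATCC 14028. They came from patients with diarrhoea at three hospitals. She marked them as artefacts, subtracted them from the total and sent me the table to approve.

I asked her to restore all five as provisional cases. Descendants of ATCC 14028 occur in patients, livestock, produce and rivers, often with core genomes identical to laboratory stocks. The stocks themselves commonly differ by a few SNPs, so no cutoff separates artefacts from infections. Her filter could remove real patients along with the histories that would reveal a food source.

Each isolate could reflect contamination or a mix-up, an infection acquired in a laboratory, or an infection from food, animals or the environment. I recommended these checks.

1. Ask every laboratory that handled the specimens which controls it used and on what dates. Simultaneous manual handling makes contamination more plausible, while absence of the strain makes it unlikely.

2. Compare whole assemblies with the reference and related isolates, after removing contaminating DNA and sequencing controls. Engineered markers or transposons indicate laboratory origin. Newly gained natural plasmids or prophages favour time outside. Most genomes have neither, which settles nothing.

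3. Review where, when and from what the related isolates were recovered, and confirm important details with submitters. Recovery by independent laboratories that do not use the strain supports circulation.

4. Ask the patients about food, animals, laboratory work, practical classes, household contacts and biological waste transport. A patient with no laboratory connection can still be truly infected.

5. Have fresh specimens tested independently if that is still useful, or reculture any stored originals. Resequencing an isolate would simply reproduce any earlier contamination.

Contamination does happen, and she should remove a case if independent evidence points to it. Until then, the table should include the five, with a note that their lineage occurs in both laboratory stocks and real infections and that their sources are unresolved. Their food histories should go forward, but similarity alone does not make them an outbreak.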